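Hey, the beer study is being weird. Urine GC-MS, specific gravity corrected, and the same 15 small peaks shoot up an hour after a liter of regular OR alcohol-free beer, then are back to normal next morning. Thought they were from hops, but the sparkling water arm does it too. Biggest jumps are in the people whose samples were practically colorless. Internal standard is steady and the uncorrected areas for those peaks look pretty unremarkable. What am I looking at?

You're almost certainly looking at background amplified by the specific gravity correction. A liter of any drink dilutes urine, and correcting from 1.002 to 1.020 multiplies everything tenfold, including signals that never came from the urine.

Look for those 15 peaks in water blanks taken through the collection cups and full prep. If the areas match, they're reagent, plastic or column background, so drop them. If the blanks are clean, check for integrated noise, then run a concentrated urine in serial dilution. Real metabolites should fall proportionally. Even real ones, possibly volatiles, may stay level as people drink, so plot raw areas against specific gravity minus one on log axes, within each arm and time. Analyze flat ones separately, uncorrected.

Apply blank subtraction and quantification limits before correcting, and flag samples below about 1.003, where refractometer rounding matters a lot. For those, use osmolality (which still inflates flat signals) and, if needed, rerun with more urine. Any real beer effect should stand out against the time-matched water arm at similar dilution.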